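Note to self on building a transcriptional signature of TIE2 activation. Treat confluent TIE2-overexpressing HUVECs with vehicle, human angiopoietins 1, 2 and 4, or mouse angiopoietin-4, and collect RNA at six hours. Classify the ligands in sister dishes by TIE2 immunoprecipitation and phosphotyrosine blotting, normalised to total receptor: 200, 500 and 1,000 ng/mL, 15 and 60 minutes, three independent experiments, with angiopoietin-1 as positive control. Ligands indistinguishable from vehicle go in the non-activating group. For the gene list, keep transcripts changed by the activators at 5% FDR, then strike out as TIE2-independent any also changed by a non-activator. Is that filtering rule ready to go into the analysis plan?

The blot registers bulk phosphotyrosine on precipitated TIE2 at 15 and 60 minutes. The filter takes a band resembling vehicle to mean that the ligand does nothing through TIE2 for six hours. That requires the blot to catch any relevant phosphorylation, and transcription to be no more sensitive than the blot.

Three doses and two times make a badly chosen condition less likely. Angiopoietin-1 shows that the assay works, normalisation handles uneven recovery, and three experiments guard against a single failure. But these establish that I can detect a strong agonist. They do not establish how little receptor activity is enough to change RNA. Kinase cascades amplify signals and transcripts accumulate, so an increment lost in the background could still produce a substantial response.

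That risk is particularly plausible here because every ligand on the list binds TIE2. Angiopoietin-2 is a context-dependent partial agonist, and receptor overexpression favours responses to weak agonists while potentially raising basal phosphorylation. It could also oppose basal signalling, moving real targets in the opposite direction. Either way, if it lands in the non-activating group, the rule deletes genes precisely because they respond to TIE2, perhaps the most sensitive ones first. The surviving list would give no sign of that loss.

Would more blotting rescue the rule? I doubt it, since another negative would have the same ambiguity. And if all four ligands activate, the filter removes nothing, although effects through integrins could remain. Dependence on the receptor has to be tested by taking the receptor away.

I would leave the strike-out rule out of the plan and keep the blots as a description of ligand strength. In its place, run vehicle and the ligands in both control and TIE2-depleted cells, confirming loss of endogenous and overexpressed protein. Keep activator-responsive transcripts whose response shrinks significantly on depletion, using the ligand-by-depletion interaction at 5% FDR, and leave the rest outside the signature, whatever a blot-negative ligand does to them.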